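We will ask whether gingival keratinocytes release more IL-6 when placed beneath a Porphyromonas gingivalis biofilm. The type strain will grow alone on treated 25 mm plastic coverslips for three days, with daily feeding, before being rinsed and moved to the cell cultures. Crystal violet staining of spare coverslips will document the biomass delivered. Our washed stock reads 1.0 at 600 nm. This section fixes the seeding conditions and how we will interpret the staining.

Stain on a rinsed coverslip reflects attached biomass, and with this organism a heavier inoculum can leave less of it, or none. We will therefore seed at A600 0.01, using 0.2 mL of stock in 20 mL total. That density establishes well despite daily feeding, whereas the tempting 0.1 to 0.3 may fail. Pale coverslips in turbid wells will be read as probable attachment failure, prompting a test of 0.003 before any increase. Because the trend rests on one laboratory's unquantified observation, we will first check it by staining coverslips seeded from 0.003 to 0.3.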